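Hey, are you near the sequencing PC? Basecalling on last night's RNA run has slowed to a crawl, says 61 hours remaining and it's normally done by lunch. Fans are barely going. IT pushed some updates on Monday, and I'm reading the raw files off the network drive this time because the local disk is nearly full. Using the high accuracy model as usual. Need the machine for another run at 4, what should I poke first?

Poke the GPU first, as Monday's updates may have broken the driver and left you basecalling on the CPU. Run nvidia-smi.

- If it errors, stop the job and reboot, then get IT to reinstall the NVIDIA driver if needed.
- If it works but the basecaller isn't listed, restart the job with the GPU selected (--device cuda:0 in Dorado).
- If the basecaller is listed but usage is low or bursty, the network drive is starving it. Copy the raw files to an external SSD and run from there.

Keep the partial BAM, since Dorado can continue with --resume-from and a new output filename. If it's not fixed by 3, leave it and sequence with live basecalling off. Either way, clear local disk space before 4, or the new run could stop early.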